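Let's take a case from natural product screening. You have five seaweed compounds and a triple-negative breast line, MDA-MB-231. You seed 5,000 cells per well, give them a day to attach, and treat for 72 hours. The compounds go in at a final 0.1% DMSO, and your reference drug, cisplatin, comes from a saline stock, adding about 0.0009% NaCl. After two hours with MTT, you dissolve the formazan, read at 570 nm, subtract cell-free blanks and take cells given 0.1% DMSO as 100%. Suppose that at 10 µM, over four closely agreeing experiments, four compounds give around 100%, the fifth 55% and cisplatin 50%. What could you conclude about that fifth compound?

Your solvents are the first thing I'd consider, since everything shares one control. The seaweed compounds match it exactly. Cisplatin lacks the DMSO, but 0.1% usually affects these cells by a few percent at most, and the added salt is roughly a thousandth of that already in the medium. Four compounds reading 100% in the same vehicle confirm that solvent can't explain a 45% drop.

Next, follow the dye. Cells must reduce MTT, and the formazan must stay in the well and dissolve. Pigment or direct reduction by a seaweed antioxidant would raise the signal, the opposite of your result, and accidental crystal loss is unlikely to single out one compound four times. However, slower division, cell death, detachment and less reduction per cell can all lower it. Over 72 hours, losing just under one doubling would give 55% without killing anything.

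The reference deserves one small check. With normal saline, your salt figure implies a thousandfold dilution and hence a 10 mM stock, whereas cisplatin is normally prepared at about 3.3 mM or less because of its limited solubility. If any remained undissolved, cisplatin would look too weak, although your compound's result would stand.

You can conclude that the fifth compound is a reproducible hit, lowering MTT-measured viability of MDA-MB-231 by about 45% at 10 µM over 72 hours, close to the effect of cisplatin at the same nominal dose. It merits a dose-response curve, cell counts with a death marker, and a non-tumour line to establish potency, killing and selectivity.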